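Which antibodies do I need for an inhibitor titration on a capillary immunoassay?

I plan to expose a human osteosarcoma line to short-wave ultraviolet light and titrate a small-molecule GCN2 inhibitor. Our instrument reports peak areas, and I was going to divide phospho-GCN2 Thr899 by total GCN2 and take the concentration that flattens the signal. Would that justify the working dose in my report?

Add phospho-eIF2α Ser51 and total eIF2α. In UVC-treated U2OS cells, the inhibitor A-92 stops the eIF2α response at a concentration that mostly spares Thr899, and roughly four times as much raises phospho-eIF2α by itself. Capillaries measure the same phosphorylation as a blot, so chasing a flat Thr899 peak could lead you to overdose. Findings vary from lab to lab, so see whether your cells and compound behave this way.

Run vehicle and a twofold dilution series in irradiated and unirradiated cultures, using your intended timing. Plot phospho/total peak area for both proteins. Include irradiated GCN2-depleted cells to show how low the eIF2α ratio should go.

If the curves separate, you can safely write, "This dose prevented the GCN2-dependent increase in phospho-eIF2α, while Thr899 phosphorylation persisted." Writing that residual kinase activity maintained Thr899 would go too far, as slow loss of previously added phosphate could look the same.

Start with the smallest concentration that reaches the GCN2-depleted level without lifting phospho-eIF2α in unirradiated cultures.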